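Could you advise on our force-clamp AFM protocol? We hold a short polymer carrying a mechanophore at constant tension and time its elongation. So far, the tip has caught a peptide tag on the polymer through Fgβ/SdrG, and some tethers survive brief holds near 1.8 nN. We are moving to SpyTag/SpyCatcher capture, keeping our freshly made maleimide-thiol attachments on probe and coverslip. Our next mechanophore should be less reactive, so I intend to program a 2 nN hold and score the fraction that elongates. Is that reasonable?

A quick tally could label your mechanophore inert at 2 nN when the tethers had broken before getting there. Covalent capture may well reduce your accessible force.

Fresh maleimide-thiol adducts have a closed succinimide ring, and tension encourages hydrolysis to a stronger, open form. Because SdrG lets go, your probe anchors could toughen over successive cycles. A SpyCatcher tether must survive its first loading with the rings still closed. This explanation is inferred, so check it as you go.

1. Run pilot ramps to failure, keeping only fingerprinted single tethers, and choose a setpoint that most survive.
2. If that is too low, return to SdrG. Alternatively, try replacing maleimide or hydrolyzing the adducts in mildly alkaline buffer. Do this on both probe and coverslip, since either can limit the tether.
3. Validate any treatment by confirming protein function and comparing median and upper-percentile rupture forces with untreated anchors at the same loading rate.
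4. Score only tethers that reached the setpoint, and report the force and time each actually sustained.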